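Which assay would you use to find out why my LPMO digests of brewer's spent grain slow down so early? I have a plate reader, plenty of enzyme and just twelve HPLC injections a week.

I would use a restart assay, read by HPLC: split a stalled digest and see which addition revives it. Phenolics and turbidity in spent grain make plate assays unreliable as the main evidence.

Just after the slowdown, give five portions of slurry either buffer, the original enzyme dose, 1 mM fresh ascorbate, enzyme plus ascorbate, or fresh washed grain. Incubate for about four hours, filter and measure oxidized products. Duplicates take ten injections, leaving one for the starting sample and one for a standard.

Recovery with enzyme alone means reductant remains and indicates inactivation, my first suspect, because little of the grain's cellulose is exposed and unbound LPMO is vulnerable to peroxide. Smaller, repeated reductant doses from the start may help. Adding ascorbate with fresh enzyme can lower the yield, probably through excess peroxide. Grain lignin may change that balance, so top up with both only if that portion beats enzyme alone.

Recovery with ascorbate indicates depletion, while a response only to both means both have run out. If fresh grain works, accessible sites are exhausted, so try finer milling or mild alkaline pretreatment. If nothing works, test 25 to 50 µM peroxide additions with ascorbate next week.

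Use the plate reader to follow peroxide with Amplex Red, including spiked samples because reductants and phenolics suppress the signal. Freeze spare filtrates for later injections.

Before injecting, treat the heat-inactivated filtrates with an LPMO-free endoglucanase to collapse the products into fewer, larger peaks.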